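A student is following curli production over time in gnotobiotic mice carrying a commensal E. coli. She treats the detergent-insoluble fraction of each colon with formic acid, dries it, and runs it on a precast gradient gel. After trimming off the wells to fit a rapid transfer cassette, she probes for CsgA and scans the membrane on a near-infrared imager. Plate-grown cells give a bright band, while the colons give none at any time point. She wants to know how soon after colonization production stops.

The wells were discarded after only one acid treatment, and intact fibers would have gone with them.

**1. Has she shown that production stops?**

She has not. A treatment that dissociates plate-grown curli can leave tissue curli too large to enter a gel. Neither a gradient gel nor a sensitive scanner remedies that.

**2. How should she prepare the remaining tissue?**

Working in a hood, she should suspend each washed, SDS-insoluble pellet from 50 mg of tissue in 500 µL of 90% formic acid. An hour at −80°C and 24 hours in an acid-compatible lyophilizer complete one round. After three rounds, each with fresh acid, she should add 50 µL of SDS sample buffer, spin, and immediately load 20 µL unboiled. The wells must stay on for transfer.

**3. How will she know it worked?**

This approach comes from Salmonella in mice and is untested for E. coli, so she should compare equal aliquots after zero, one and three rounds. Fluorescence should move from the well into monomer (15–17 kDa) and dimer, and be absent from germ-free tissue.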